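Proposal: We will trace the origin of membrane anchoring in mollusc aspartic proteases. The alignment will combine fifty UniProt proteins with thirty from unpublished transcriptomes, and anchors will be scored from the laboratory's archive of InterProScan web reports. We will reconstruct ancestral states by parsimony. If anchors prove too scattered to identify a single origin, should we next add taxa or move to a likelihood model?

Review: Both options take the character scores on trust, although the dataset mixes inputs that a server could recognise with inputs it could not. These may be handled differently, one kind being fetched from a store and the other analysed in full. A trait missing from the store then follows the history of database deposition, whatever its evolutionary history.

Here the fifty public proteins could lose their helices while the novel ones keep theirs. Interleaved on a tree, they would imply repeated losses and gains, which neither more taxa nor a better model would repair.

Around 2013, InterProScan's web service could return domains without transmembrane predictions for exact UniProt matches. A difference of one residue restored the predictions. A licensing restriction was cited, and incomplete stored matches are the probable route. How often it happened is unknown, and a test of today's service cannot validate an old report.

I would therefore rescore first. Mark every archived negative from an unchanged UniProt sequence "undetermined", including any transcriptome protein that happens to match an entry. Run TMHMM and SignalP directly on all eighty originals, and check their termini against homologs and transcripts. Score a C-terminal helix beyond the peptidase domain as an anchor, and score absence only where the new run finds none in a complete sequence.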